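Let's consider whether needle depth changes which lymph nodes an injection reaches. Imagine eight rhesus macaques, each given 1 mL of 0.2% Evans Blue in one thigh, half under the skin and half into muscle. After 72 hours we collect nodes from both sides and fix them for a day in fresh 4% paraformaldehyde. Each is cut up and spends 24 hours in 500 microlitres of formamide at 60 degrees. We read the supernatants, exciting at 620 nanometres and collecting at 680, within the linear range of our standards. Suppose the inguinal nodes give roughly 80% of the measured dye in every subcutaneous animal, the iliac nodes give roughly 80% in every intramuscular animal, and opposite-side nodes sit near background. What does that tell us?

Evans Blue binds albumin in the tissue and travels with it into lymphatics, so the dye recovered from a node reflects delivery and retention there. Some also reaches the blood and could stain nodes regardless of drainage. That would affect both sides, however, and the near-background opposite nodes show that its contribution is small.

A more specific concern is recovery. Some dye may leach into the fixative or remain in cross-linked tissue, and the fraction lost could vary with how much a node holds. An 80:20 split is a fourfold difference, so recovery would have to differ about fourfold to create it from an even split, and by more to conceal an opposite preference. That is unlikely for identically fixed, chopped nodes given a day in hot formamide, which dissolves the dye well. The direction of any error matters too. Incomplete extraction from heavily loaded nodes would understate their dominance, while a fixed amount trapped in every node would exaggerate a lead that already existed. Neither would make the leading group switch with injection route. A constant recovery difference between inguinal and iliac tissue could not do so either, and reading within the linear range limits optical distortion.

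The result therefore shows that injection depth changes which nodes predominantly receive and retain this tracer from the macaque thigh. Subcutaneous injection favours the inguinal nodes on the same side, and intramuscular injection favours the iliac nodes, consistent with separate superficial and deep lymphatic drainage. The reversal, seen in all four animals on each route, is convincing. The 80% is an approximate share of the dye recovered from sampled nodes at 72 hours, rather than a share of the injected dose. For sampling after a comparable injection, the inguinal nodes are the first choice after subcutaneous delivery and the iliac nodes after intramuscular delivery.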